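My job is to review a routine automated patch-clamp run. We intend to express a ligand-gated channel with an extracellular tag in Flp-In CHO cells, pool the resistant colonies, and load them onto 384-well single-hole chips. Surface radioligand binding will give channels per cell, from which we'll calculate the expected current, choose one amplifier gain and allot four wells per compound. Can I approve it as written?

The settings come from a crowd, but each measurement will be made on one member. That works if the members are alike, and surviving the same treatment doesn't establish that they are. When some contribute nothing to an average, the remainder must lie above it.

Here each hole catches one resistant cell. If half had no channels, the rest would average twice my estimate. I would lose some wells to absent currents and perhaps others to amplifier saturation, leaving compounds without enough replicates.

A common integration site and antibiotic resistance don't entitle me to treat the pool as a clone. With a difficult GPCR, Flp-In cells can carry anything from no detectable receptor to a great deal, although other receptors come out uniform. As that is unexplained, I can't say whether this channel will follow suit. Its distribution is simply unknown.

I'll calculate usable wells for a narrow peak and for wide mixtures with up to 50% negatives, all at the same mean. Before we commit chips, I'll ask for tag staining of chilled live cells, with parental CHO cells setting the cytometer gate. One tight positive peak would let the plan stand. Otherwise I'll scale the background-corrected intensities to the binding mean and choose gain and replication from those.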